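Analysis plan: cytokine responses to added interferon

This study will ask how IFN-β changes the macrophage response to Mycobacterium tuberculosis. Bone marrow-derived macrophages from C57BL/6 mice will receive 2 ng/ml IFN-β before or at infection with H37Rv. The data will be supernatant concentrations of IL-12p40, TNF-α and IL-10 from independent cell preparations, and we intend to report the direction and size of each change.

Each dosing schedule will have its own hypothesis and estimate. A pooled "IFN-β effect" would mix opposite responses and could appear close to zero.

IFN-β will go into separate wells 12, 8 or 0 h before a common infection. Every schedule will have infected vehicle controls with identical medium handling, and all wells will be sampled 24 h after infection. Within each preparation, we will divide the treated concentration by its matched control, then summarize the log ratios across preparations.

For addition at infection, we predict about one-third of control IL-12p40 and reduced TNF-α. For the 8 and 12 h leads, we predict increased IL-12p40 and a smaller increase in TNF-α. IL-10 rises on all these schedules, so it will not be used to infer the direction of the other two.

The cause of the pretreatment increase is unsettled. Priming of the response to bacteria and reduced sensitivity to IL-10 are both candidates, and these comparisons cannot distinguish them. We will report three effects per cytokine, each labeled with its lead time.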